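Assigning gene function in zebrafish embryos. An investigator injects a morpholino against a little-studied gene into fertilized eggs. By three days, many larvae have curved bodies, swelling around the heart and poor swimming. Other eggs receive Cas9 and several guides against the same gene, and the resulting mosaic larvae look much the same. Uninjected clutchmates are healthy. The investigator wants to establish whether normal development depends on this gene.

The natural first move is to accept the match, since morpholinos and Cas9 have different off-targets. However, curvature and swelling are common responses to many injuries. Two unrelated artifacts can therefore look alike. Agreement on a distinctive defect is probably more informative, although how often agreement misleads is poorly known.

Raise founders and establish two independent, sequenced germline null alleles. Cross carriers, score the offspring under the original conditions, and then genotype them. If maternal product could mask a defect, also examine null offspring of null mothers. If trans-heterozygotes share the phenotype, claim a requirement, ideally with rescue.

If nulls look normal, inject each reagent at its original dose into null and wild-type eggs. Compare the odds of being affected between backgrounds, using an odds ratio and its confidence interval. Genetic compensation predicts that nulls are spared. Defects that persist with no functional target are artifacts, and that verdict applies only to the reagent tested. Until mutants or a convincing rescue are available, report only that the injections produced the defects.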